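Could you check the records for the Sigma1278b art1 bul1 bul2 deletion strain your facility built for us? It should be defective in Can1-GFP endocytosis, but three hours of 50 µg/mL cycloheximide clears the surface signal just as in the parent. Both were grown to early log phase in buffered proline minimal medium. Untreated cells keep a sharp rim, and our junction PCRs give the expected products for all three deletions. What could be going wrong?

I'm an AI assistant and have no access to the facility's records, so ask them for the construction history and verification data. My first suspicion is the proline medium. In Sigma1278b, cycloheximide-induced Can1 endocytosis needs Bul1/2 on ammonium, but on proline it can proceed without Art1, Bul1 or Bul2, so your strain may well be fine.

The proline route is poorly understood, so check by repeating with both strains grown on 10 mM ammonium sulfate as the sole nitrogen source. Omit arginine, lysine and histidine, complementing any auxotrophies, since Can1 substrates can bring Art1 into play. The parent should internalise Can1 while the mutant keeps its rim. Alongside, treat both strains with about 5 mM arginine, which should clear Can1 in the parent but not in a true triple mutant. If you must start from proline, stimulate with ammonium instead of cycloheximide, and delete YPT6 in both strains, since Can1 otherwise largely recycles to the surface.

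If the mutant still responds when grown on ammonium, it may carry a working adaptor gene. Junction PCRs show that a cassette landed correctly, but do not exclude a second, intact copy retained through a duplication, aneuploidy or diploidy. A mix-up when Can1-GFP was introduced would look the same. Streak out the culture you actually imaged and run PCR inside each of the three deleted coding regions, with the parent as a positive control and an unrelated amplicon to check the DNA. If an internal band appears, test the original frozen stock, and request another isolate or a rebuild if that is positive too.

If all three genes are absent and the arginine response is blocked, another adaptor may be acting. Three hours can hide a substantial delay, so compare the strains at 0, 30, 60, 90 and 180 minutes. If the mutant lags, simply score earlier. If it keeps pace, I would delete ART2 (ECM21) next, since it can target Can1, followed by its paralogue ART8 (CSR2). The Rsp5-deficient npi1 mutant, available in Sigma1278b, will show whether this route needs Rsp5 at all.

Finally, check that the lost rim signal actually appears in the vacuole. If it merely fades, suspect bleaching or sick cells, and image fresh fields beside a three-hour vehicle control. Accumulation of free GFP on a blot will confirm real delivery, provided you warm the samples at 37°C to keep full-length Can1 from aggregating.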